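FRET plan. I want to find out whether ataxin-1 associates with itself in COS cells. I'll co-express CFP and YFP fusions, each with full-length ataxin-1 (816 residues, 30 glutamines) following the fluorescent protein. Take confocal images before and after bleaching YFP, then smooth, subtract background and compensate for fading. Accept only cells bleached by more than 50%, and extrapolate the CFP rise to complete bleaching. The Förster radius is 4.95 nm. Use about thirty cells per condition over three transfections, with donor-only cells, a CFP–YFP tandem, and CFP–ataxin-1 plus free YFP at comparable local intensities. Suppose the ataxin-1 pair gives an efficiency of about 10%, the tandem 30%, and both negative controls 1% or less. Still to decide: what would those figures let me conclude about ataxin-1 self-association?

The tandem shows that the method detects transfer. Donor-only cells rule out a CFP rise caused by bleaching or processing alone, and free YFP at comparable local intensity shows that random encounters and affinity between the fluorescent proteins contribute little. An efficiency of 10% is at least ten times either background.

Could tag position mislead me? Transfer falls with the sixth power of distance, and on an 816-residue protein, moving a tag to the C-terminus could well change the efficiency. However, unfavourable placement would weaken or hide a real interaction, and would not create a signal between unassociated molecules. It would matter if I had a negative result or wanted to measure the fraction bound. I have a positive result and a yes-or-no question, so the N-terminal pair is sufficient. The lower value than the tandem is expected, since the tags may be farther apart and some donors will partner other donors.

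These figures would let me conclude that ataxin-1 self-associates in COS cells, forming complexes that bring the N-terminal tags within roughly 10 nm.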